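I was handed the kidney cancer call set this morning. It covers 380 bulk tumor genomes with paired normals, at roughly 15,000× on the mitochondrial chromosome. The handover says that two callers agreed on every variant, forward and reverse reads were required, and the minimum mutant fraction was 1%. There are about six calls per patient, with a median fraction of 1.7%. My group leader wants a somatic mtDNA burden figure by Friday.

That median bothers me, because six could be several times the true count. None of those filters removes an error that recurs in the reads themselves, and such an error can slip just under 1% in the normal. My working cutoff will be 5%.

I need a benchmark first. I'll take two-caller variants above 5% in tumor and under 1% in normal, with two or more reads per strand, dropping positions 513–525 and 3105–3109. Plotted by strand and trinucleotide, with the control region separate, they should be mostly heavy-strand C>T and light-strand T>C.

Then I'll put the 1–2%, 2–3% and 3–5% calls alongside. Extra T>G and flatter strand bias would point to artifacts. With T>G shares of p in a bin and r in the benchmark, roughly (p − r)/(1 − r) or more is false, provided the real spectrum stays constant.

I'll lower the cutoff only through bins that match, then check burden and recurrent sites against outside kidney cohorts. Friday's slide will label mismatched bins unresolved, since some of those calls may be real.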